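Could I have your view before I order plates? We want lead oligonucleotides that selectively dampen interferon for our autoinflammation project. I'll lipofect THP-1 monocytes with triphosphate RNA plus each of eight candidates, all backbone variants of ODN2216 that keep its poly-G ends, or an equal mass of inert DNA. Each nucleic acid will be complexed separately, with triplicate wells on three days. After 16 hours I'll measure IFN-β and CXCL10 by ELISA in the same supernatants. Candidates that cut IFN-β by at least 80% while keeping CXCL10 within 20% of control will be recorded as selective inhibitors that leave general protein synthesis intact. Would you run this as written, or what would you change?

Your ELISAs will tell you how much of two proteins has accumulated by 16 hours, while your label makes a claim about translation across the cell. Some steps between those are well protected. Complexing each nucleic acid separately limits competition during packaging, the inert DNA matches the load, and triplicates on three days should readily resolve an 80% drop. A gross failure of RNA delivery would probably lower both proteins, so that worries me less.

The weak step is letting CXCL10 stand for protein synthesis generally. It is strongly induced, both directly by RIG-I signalling and through interferon feedback, and a small amount of interferon may sustain much of its output. Its concentration also combines transcript abundance, translation rate and time. Abundant message, or secretion before a block develops, could keep the total near control while overall synthesis falls considerably. Transcripts also differ in how well they are translated under stress, so IFN-β could collapse while CXCL10 holds up.

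That matters particularly for your molecules. Poly-G ends can assemble into quadruplexes and larger aggregates, which could bind cellular proteins and provoke stress when delivered into the cytosol. All eight candidates retain those ends, whereas inert DNA would not reproduce their effects, so agreement across the series would offer little reassurance. Your criteria could favour a compound that suppresses translation. A viability stain would not resolve this, because cells can remain intact after synthesis slows. A short puromycin pulse measures the property you actually intend to claim.

Keep the screen, but order enough plates for parallel puromycin incorporation wells, read per cell at about 6 and 16 hours against RNA plus inert DNA, with cycloheximide defining inhibition. Call a candidate selective only if incorporation is also preserved. Translational shutdown is a risk, not an established effect of your variants, but I am confident that CXCL10 alone cannot rule it out.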